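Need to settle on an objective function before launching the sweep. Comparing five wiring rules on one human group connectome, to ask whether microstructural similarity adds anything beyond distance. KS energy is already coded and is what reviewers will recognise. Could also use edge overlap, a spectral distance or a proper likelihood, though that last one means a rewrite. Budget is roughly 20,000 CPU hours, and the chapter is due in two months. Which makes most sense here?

I'd use a likelihood for the main test and keep KS energy as a secondary check. KS compares distributions, so microstructure could put edges in better places without improving the score. It also mainly reflects short edges, through their effect on clustering, so a rule can score well while missing the long connections that help determine where hubs sit. Whichever objective you use, report the fraction of real edges recovered below 30 mm, from 30 to 90 mm and above 90 mm.

You may not need the full rewrite. Start with logistic regression of edge presence on a distance spline and a same-hemisphere term, then add microstructural similarity. Compare held-out log likelihood over five to ten spatial blocks of regions, and test the gain against about 1,000 surrogate microstructure maps with matched spatial autocorrelation. That should take days.

For rules with evolving topological terms, such as matching, regression gives only a pseudolikelihood. The full likelihood means summing over edge orderings, which I wouldn't attempt in two months.

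- Edge overlap is my choice for comparing all five rules if any are of that kind. Score it within distance bins so short edges don't dominate.
- KS energy is the better objective if your claim is only about realistic network statistics.
- Spectral distance suits questions about global organisation, but also ignores region identity.

Time 100 simulations before launching. At one minute each, 10,000 per rule costs about 830 CPU hours, leaving plenty to rerun the best settings with 100 fresh seeds. Include a microstructure weight of zero so the baseline is nested.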